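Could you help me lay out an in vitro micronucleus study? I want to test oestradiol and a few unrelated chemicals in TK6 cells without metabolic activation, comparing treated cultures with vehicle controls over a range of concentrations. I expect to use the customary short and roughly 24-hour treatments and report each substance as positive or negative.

Micronuclei arise when dividing cells leave chromosomes or fragments outside their new nuclei. Cytochalasin B stops the cytoplasm from splitting, so you can recognise cells that have been through mitosis by their two nuclei. What you count therefore depends on the timing of treatment, division and harvest.

For oestradiol, timing changes the verdict. TK6 cells are negative after 4 or 23 hours of treatment but positive, at 40 µM and above, after 48 hours. They accumulate in G1 during the first day, although whether they then need more exposure or merely more time to divide is unresolved. This plan works either way.

1. Run the 4-hour and 23-hour treatments for every substance, with vehicle and positive controls, up to about 50% cytotoxicity.
2. Add a 48-hour treatment for oestradiol, with matching controls. This is the essential step. Cover 40–60 µM, using much the same series as at 23 hours, since the second day adds little toxicity.
3. After each treatment, wash the cells and give them 23 hours in cytochalasin B at 4.5 µg/ml.
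4. Count parallel cultures without cytochalasin B. Population doublings equal log2(final count/initial count), and relative population doubling is 100 × treated doublings/control doublings. Keep this above about 50%.
5. Harvest, stain and score binucleated cells on coded slides, comparing each concentration with the vehicle from the same schedule.
6. Extend another chemical only for a specific reason, such as a positive after long exposure in a different cell line. It isn't known whether other compounds share oestradiol's behaviour, or how often long treatments wrongly flag non-carcinogens.

Accept standard negatives for the other chemicals when nothing points to a late response. For oestradiol, make the call only with the 48-hour result in hand.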